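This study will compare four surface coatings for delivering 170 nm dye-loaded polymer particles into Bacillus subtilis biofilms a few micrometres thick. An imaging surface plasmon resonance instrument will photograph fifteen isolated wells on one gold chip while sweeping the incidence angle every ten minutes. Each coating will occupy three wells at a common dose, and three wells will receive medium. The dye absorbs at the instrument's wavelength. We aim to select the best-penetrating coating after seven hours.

The primary outcome will be the change in reflectivity at the resonance minimum, because absorption and scattering near the gold make the dip shallower. Resonance angle will be secondary, since basal loosening can lower it throughout a seven-hour window regardless of penetration. Single-angle brightness will not be used because it mixes dip position with depth.

We will reconstruct each well's curve using a fixed intensity calibration and fit the dip for minimum reflectivity R and angle θ. Dosing will begin once both plateau. For every well, we will compute R(t) − R(dosing) and deduct the mean change in the medium wells. Coatings will be ordered by the magnitude and rate of sustained increases exceeding between-well variation. A declining θ will not disqualify a coating. Waveguide features will not be scored, as they may vanish during exposure.

Because this readout is not established for our organism, particles or instrument, selection will remain provisional until confocal stacks distinguish basal particles from restructuring. A second chip will run for 48 hours to test whether θ eventually exceeds baseline.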